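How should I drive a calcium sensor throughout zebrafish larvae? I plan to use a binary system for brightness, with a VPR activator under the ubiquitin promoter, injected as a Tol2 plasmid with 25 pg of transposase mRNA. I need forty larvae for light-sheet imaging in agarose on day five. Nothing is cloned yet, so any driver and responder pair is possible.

You are asking many tissues to live with a foreign regulator for days. Regulators that work equally well in the first hours can differ greatly in how well they are tolerated later. If you choose by familiarity or early sensor brightness, you could reasonably pick Gal4 and have nothing left to image.

Build QF-VPR with a QUAS sensor. Expressed your way, 15 pg of Gal4-VPR plasmid leaves essentially no survivors, while most embryos tolerate QF-VPR. Nobody knows why Gal4's DNA-binding domain is so much more toxic, and extra injections won't compensate. QF-VPR is also harmful at high doses, so pilot 1, 3, 7.5 and 15 pg with transposase. Divide forty by the fraction of injected embryos that are healthy and fluorescent on day five, then add a margin.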